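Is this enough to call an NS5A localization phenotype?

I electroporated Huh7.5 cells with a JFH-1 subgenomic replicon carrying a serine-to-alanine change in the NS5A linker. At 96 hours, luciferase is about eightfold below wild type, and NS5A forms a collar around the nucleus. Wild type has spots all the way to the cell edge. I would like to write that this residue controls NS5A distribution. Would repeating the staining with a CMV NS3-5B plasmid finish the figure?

Not by itself. Low replication might explain the collar, and plasmid patterns, whether clustered or normal, need checking in replicating cells.

Image your mutant and wild type beside two equally impaired replicons mutated elsewhere, for example in domain II. Match their 96-hour to four-hour luciferase ratios and their NS5A levels to your mutant's. Then compare spot distances from the nuclear outline per cell. If only yours clusters, reduced replication alone doesn't explain it. If the controls cluster too, specificity is unproven. Labs report mixed results, so verify this across independent electroporations.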